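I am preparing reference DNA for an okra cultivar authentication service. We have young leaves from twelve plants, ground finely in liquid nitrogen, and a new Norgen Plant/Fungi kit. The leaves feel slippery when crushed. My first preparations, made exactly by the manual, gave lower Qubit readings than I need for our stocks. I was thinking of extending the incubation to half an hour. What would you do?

Try lysing at about 25°C for ten minutes before you spend any longer at 65°C. With this CTAB kit, leaving out the heat can raise recovery from young eudicot crop leaves by about half, and sometimes severalfold. Heat may dissolve mucilage that hampers silica binding, so slippery leaves are promising candidates. That cause is unconfirmed, and okra is an extrapolation, so test it directly.

Weigh two equal portions, each no more than 100 mg, from ten of your powders. Give each 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds. Incubate one portion at each temperature for ten minutes, inverting twice. Keep the unheated tubes off cold benches so that CTAB stays dissolved. Add 100 µL Binding Buffer I, mix, ice for five minutes, and complete the usual procedure.

Calculate exp(mean(ln(unheated yield / heated yield))) from your Qubit values, and run a Wilcoxon signed-rank test on the pairs. Adopt room temperature if yield rises, the genomic band remains intact, and A260/A230 holds or moves toward 2.0–2.2.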